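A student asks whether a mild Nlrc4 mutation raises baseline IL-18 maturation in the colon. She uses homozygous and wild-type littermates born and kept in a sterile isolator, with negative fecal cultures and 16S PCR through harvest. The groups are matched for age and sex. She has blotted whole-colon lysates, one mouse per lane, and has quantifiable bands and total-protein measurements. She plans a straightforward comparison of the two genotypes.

**When can such a comparison miss a real effect?** It can fail when commensals induce enough IL-18 in both genotypes to cover the mutation's contribution. Germ-free groups are then needed alongside colonized ones.

**Does that concern apply here?** It does not. Her housing and sterility tests show that these mice already lack a microbiota.

**How should she proceed?** She should go ahead, normalizing each mature 18 kDa band to total protein and reporting the genotype difference with a confidence interval. A reliably stronger mutant band supports increased maturation under these conditions.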